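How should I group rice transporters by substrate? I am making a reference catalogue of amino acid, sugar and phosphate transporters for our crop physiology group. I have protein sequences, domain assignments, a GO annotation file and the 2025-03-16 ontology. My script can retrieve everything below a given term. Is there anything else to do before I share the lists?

Most people follow is_a links and retain curated annotations, but that leaves the links themselves unchecked. An accurate annotation beneath a wrong link produces a wrong label. In your release, glutamate-gated ion channels (GO:0004970) sit beneath amino acid transmembrane transporter activity (GO:0015171), despite passing inorganic ions. Rice has glutamate receptor-like proteins, so see whether any enter by that route.

For each substrate, do the following.

1. Export the root and all its is_a descendants, with definitions and directly annotated proteins.
2. Read each term that brings in a protein. This is the essential step. Its definition must imply that the substrate crosses the membrane, and binding or gating does not count. Follow any mismatch back toward the root to identify the offending link.
3. Calculate allowed terms = (root and descendants) − (faulty terms and their descendants). Here, the GO:0004970 branch comes out of the amino acid class. If everything fits for another substrate, subtract nothing.
4. Retrieve proteins by their direct annotations to allowed terms, since pre-expanded lists may have absorbed the mistake. Retain proteins from an excluded branch if they also have independent, valid support.
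5. Summarize the catalogue by family, domain and other functions. Look into surprising groups, and verify that known permeases remain while the receptor-like channels have left.

For an additional check, describe the proteins in several ways, such as composition and embeddings. Standardize each representation, retain principal components covering 95% of the variance, and fit an Isolation Forest. Examine anything flagged in half or more of the representations. Unusual but real transporters can be flagged, and a sizeable misplaced family can cluster together and go unnoticed. If you later train a predictor, confine statistical outlier removal to training folds.

One known bad branch tells us little about how frequent these errors are, so repeat the reading whenever you change releases.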